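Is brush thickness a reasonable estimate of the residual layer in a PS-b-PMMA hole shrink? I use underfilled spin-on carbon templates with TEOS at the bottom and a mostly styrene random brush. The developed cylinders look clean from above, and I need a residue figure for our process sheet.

That figure could be about ten times too small. The same brush can leave your walls preferring PS and your floor preferring PMMA. In that combination, the floor gathers a PMMA layer of its own, topped by the attached PS. The cylinder stops on this plug, which survives acetic acid.

To see whether you have that combination, spin lamellar PS-b-PMMA to 1.25 periods on flat pieces of both materials, with and without brush, and anneal. Under a light microscope, PS-wetting pieces show islands and PMMA-wetting pieces show holes, assuming PS is on top. Confirm that assumption with the bare oxide, which should show holes.

For the process sheet, use a cross-sectional TEM measurement taken after PMMA removal, and record the template size, fill and grafting conditions it applies to. Divide it by the in-hole etch rate and add overetch to time a directional oxygen clear. Make sure you have mask to spare, then etch the oxide, strip, and check the openings and their widths.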